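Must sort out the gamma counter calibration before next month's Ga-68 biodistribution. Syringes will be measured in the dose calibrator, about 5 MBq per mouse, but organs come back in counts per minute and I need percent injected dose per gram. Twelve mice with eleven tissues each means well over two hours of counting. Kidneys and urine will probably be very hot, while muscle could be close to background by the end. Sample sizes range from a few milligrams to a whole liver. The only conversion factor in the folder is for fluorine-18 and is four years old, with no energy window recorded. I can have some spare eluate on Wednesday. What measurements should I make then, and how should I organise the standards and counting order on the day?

Use Wednesday to measure the counter's linear range, efficiency and volume response, then calculate %ID/g against standards of the injectate counted with the tissues. Ignore the old F-18 factor.

Synchronise the clocks and record a fixed window, typically 400 to 600 keV. Measure about 5 MBq on the dose calibrator's Ga-68 setting, in your injection syringe geometry, and dilute by weight in 0.1 M HCl to stop gallium sticking. Make triplicate 1 mL tubes from about 200 kBq down to 20 Bq, count them with blanks, and repeat a few hours later. The range where decay-corrected net cpm per Bq is constant within 5% gives your efficiency and upper limit. Also count a fixed activity topped up stepwise from 0.05 to 2 mL to see whether liver needs a volume correction, and a blank beside your hottest tube to check crosstalk.

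On the day, measure each syringe before and after injection, noting the times, and use preweighed tubes. Weigh the smallest tissues promptly on a balance reading to 0.1 mg or better. Dilute a measured 5 MBq of injectate to 100 mL and take three 0.1 mL standards, about 5 kBq each.

Count blanks and standards at the start, hourly and at the end. Run muscle and other weak or tiny samples from all mice first, for one to two minutes or longer if needed, since 1,000 counts gives about 3% precision when background is small. Follow with hotter organs at 30 seconds, leaving kidneys and urine shielded away from the counter until last. Anything over range can wait, as activity falls tenfold in 3.75 hours, or you can count a weighed urine aliquot. Count the tails to catch poor injections.

Subtract background and correct everything to one time using the 67.7-minute half-life, checking the counter hasn't already done so. Multiply each net injected activity by the standards' cpm per MBq to get injected cpm. Then %ID/g is 100 times tissue cpm, divided by injected cpm and by tissue mass in grams.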